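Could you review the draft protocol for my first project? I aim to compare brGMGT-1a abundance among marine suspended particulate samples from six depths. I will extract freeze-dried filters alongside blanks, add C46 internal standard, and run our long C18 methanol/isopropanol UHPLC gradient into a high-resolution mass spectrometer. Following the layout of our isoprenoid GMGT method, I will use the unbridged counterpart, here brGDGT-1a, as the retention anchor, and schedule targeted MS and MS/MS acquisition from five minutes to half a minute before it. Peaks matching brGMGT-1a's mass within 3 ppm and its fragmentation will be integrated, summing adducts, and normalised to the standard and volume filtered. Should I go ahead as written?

The method records ions of the right mass and fragmentation, provided they elute within a window of four and a half minutes. Both a peak and an empty trace need to be interpretable.

A false peak could come from brGDGT-1b, since one cyclopentane ring removes two hydrogens, just as the bridge does. The two compounds are isomers near m/z 1020 when protonated, so a 3 ppm tolerance cannot separate them. The fragmentation requirement can, because an unbridged tetraether readily loses one alkyl chain whereas bridged chains stay together. Blanks cover contamination, summing adducts limits the effect of shifting adduct ratios, and the C46 standard is adequate for comparing one compound among depths.

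An empty trace is more troublesome. It could mean that brGMGT-1a is scarce, which is plausible in suspended particles, or that it eluted while the instrument was not looking. The window assumes that bridging advances elution by between half a minute and five minutes, an expectation borrowed from isoprenoid compounds. Retention on C18 depends on molecular shape, and the branched compounds differ in chain length, methylation and possibly bridge position. On a long gradient, the shift could be larger, negligible or even reversed, and different brGMGT-1a isomers need not fall together. Nothing in the draft establishes where they elute. The anchor and internal standard could both look perfect while the target was missed at every depth, and reprocessing could not recover data that were never acquired.

The protocol should therefore not run as written, because the untested window risks false absences or partial totals. First inject an extract known to contain brGMGT-1a, such as a characterised peat or sediment, acquiring full-scan MS and targeted MS/MS across the entire gradient. Then set the window around all confirmed isomers and proceed with the six depths.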